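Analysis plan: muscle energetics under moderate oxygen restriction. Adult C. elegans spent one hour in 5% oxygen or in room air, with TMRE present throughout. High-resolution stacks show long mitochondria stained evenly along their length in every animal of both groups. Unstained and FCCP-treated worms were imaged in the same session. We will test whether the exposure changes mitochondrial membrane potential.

TMRE stains protein aggregates as well as polarized mitochondria after severe hypoxia, producing bright puncta that can conceal a fall in potential. Here, staining is even in every animal, so there are no puncta to exclude and the standard analysis applies.

We will subtract the background from unstained worms, segment mitochondria permissively and measure intensity across the entire mask in individual in-focus slices. Each worm will contribute one value, normalized to the room-air group. The FCCP animals will serve to check that the signal depends on potential.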